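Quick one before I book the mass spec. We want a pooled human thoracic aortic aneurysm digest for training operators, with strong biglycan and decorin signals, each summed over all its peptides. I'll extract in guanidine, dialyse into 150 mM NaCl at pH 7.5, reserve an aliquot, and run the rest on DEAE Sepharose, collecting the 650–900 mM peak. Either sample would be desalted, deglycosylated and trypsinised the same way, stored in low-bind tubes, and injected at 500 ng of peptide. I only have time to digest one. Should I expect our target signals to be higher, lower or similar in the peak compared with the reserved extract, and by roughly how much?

Both samples go in at 500 ng, so we are comparing the share of each digest that comes from biglycan and decorin. Losing material on the column costs no signal unless we lose our targets faster than everything else. The reserved extract will contain plenty of albumin, immunoglobulins and smooth muscle proteins, most of which will flow through DEAE or elute well below 650 mM. Sulphated chains hold our targets on much longer.

The window is rather late, though. Some biglycan and decorin may elute before it, while versican and aggrecan, which can be plentiful in aneurysmal media, will be collected. That limits the enrichment, but much of their mass is carbohydrate, which doesn't count towards our peptide load. Nor does any nucleic acid in the peak. If our targets make up a few percent of the soluble extract and a few tens of percent of the peak protein, we gain five to tenfold. Biglycan is already abundant in aorta, so a hundredfold is implausible.

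Both samples also share the dialysis, where removing guanidine could precipitate collagen and take some of our targets with it. But we reserve the aliquot afterwards, so choosing the soluble extract wouldn't rescue that loss. The extra salt in the peak disappears on desalting, and low-bind tubes limit adsorption from the more dilute sample. Deglycosylating enzymes could occupy more of a protein-poor digest, although they would have to dominate it to cancel the enrichment. Residual sugar stubs affect only a few peptides, equally in both samples, and we are summing over all of them.

Let's digest the 650–900 mM peak and expect higher signals for both proteins, roughly five to tenfold above the reserved extract. I'm fairly confident of the direction, but less sure of the size, which depends on how much of each elutes within that window.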